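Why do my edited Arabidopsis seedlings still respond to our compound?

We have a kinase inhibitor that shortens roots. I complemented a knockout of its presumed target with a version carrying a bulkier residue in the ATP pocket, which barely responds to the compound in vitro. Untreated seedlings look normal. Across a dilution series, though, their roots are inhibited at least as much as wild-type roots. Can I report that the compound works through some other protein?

Best answer: Not yet. Gatekeeper substitutions often weaken a kinase, and normal roots could conceal an enzyme working at half strength if a relative covers for it. Should your compound inhibit that relative too, the added dependence can erase or reverse the resistance.

Start by assaying equal amounts of both proteins on a separate substrate, without compound. Autophosphorylation and ATP consumption can look healthy when substrate phosphorylation is poor. If your mutant is weak, try other resistant substitutions.

Next, test your compound against paralogs and pathway kinases expressed in roots. Repeat the dilution series on wild type and independent lines, adding a selective inhibitor of the likely backup, a second target inhibitor that spares it and that your mutant enzyme resists, and an unrelated growth inhibitor.

For each, calculate EC50(mutant)/EC50(wild type). Compensation is supported if the backup inhibitor gives a ratio below one while the sparing and unrelated compounds do not. That would make your original comparison unreliable without proving your target correct. This explanation rests on drug responses for a single kinase, so check whether restoring full activity removes any hypersensitivity.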